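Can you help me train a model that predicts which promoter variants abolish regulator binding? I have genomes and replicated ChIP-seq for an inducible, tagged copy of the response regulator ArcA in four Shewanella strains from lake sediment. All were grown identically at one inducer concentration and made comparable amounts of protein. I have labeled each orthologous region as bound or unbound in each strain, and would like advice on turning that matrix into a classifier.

Rebuild your labels first, running replicated ChIP-seq on every strain at low and fourfold higher induction. Phosphorylation can differ about fivefold at equal abundance, hiding sites in either direction, and your classifier would blame sequence.

Measure the shifted fraction in each condition on Phos-tag gels, using cold, unboiled extracts. Label regions bound if they pass common thresholds at either dose. Compare per-site enrichment alongside phosphorylation, separating promoters from other regions and disregarding peak totals. Withhold doubtful negatives.

Evidence across labs is mixed, so check which labels change in a kinase-deficient derivative of your most phosphorylated strain.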